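Yeast geneticists block lipid synthesis to learn whether lipids specifically affect the membrane-binding protein α-synuclein. It gathers into spots while a soluble control stays diffuse, which looks convincing. But anchor a harmless protein to that membrane and it forms spots too. These cells mishandle membrane-targeted proteins generally.

Now take mouse blood progenitors, given a signalling protein aboard little lipid-protein disks. They outgrow cells given buffer, and you credit the protein. Yet empty disks also boost growth, and nobody knows why. Each control has left out more than the thing under test.

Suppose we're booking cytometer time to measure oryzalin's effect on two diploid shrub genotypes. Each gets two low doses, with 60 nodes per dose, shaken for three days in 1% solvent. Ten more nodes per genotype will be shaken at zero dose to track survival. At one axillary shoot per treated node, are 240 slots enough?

Notice that every shoot we'd measure has had both drug and delivery. The shaken solvent is our membrane anchor, our empty disk, and anything it does will be booked to oryzalin, making weak doses look useful.

And shaking with solvent can yield tetraploids and mixoploids, even from diploid axillary buds. The evidence covers one species, so measure it in each genotype. Raise both zero-dose groups to 60, and screen their ploidy too, because it takes about 60 shoots without a polyploid to exclude a 5% background. Book 360 slots, plus a few for untreated stock, and credit oryzalin only with the excess over its control.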